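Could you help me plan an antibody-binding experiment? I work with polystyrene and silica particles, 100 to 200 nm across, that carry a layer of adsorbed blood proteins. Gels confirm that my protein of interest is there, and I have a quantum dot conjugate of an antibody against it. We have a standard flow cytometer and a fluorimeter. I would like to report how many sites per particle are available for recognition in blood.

Above all, label in 50% serum or plasma as well as in buffer. Expect only about 5–20% of the buffer fluorescence, even with the free target depleted and the epitopes still on the particles. A count made in buffer alone can be ten to twenty times too high.

1. Deplete the medium of your target and measure what remains, since leftover protein competes for antibody.
2. Concentrate the particles until side scatter separates from the blank. Single particles are lost in noise, so you need many illuminated together, which is called swarming. For polystyrene, start near 10¹¹/mL at 200 nm or 10¹²/mL at 100 nm.
3. Set scatter thresholds on medium containing only probe, then fix particle concentration, flow and detector settings. Confirm that one twentieth of the buffer signal would be distinguishable from background.
4. Titrate the probe separately in buffer and depleted medium. Agitate for an hour at 37 °C and read without washing.
5. Fit background-subtracted mean fluorescence to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is its half-saturating value and h is the Hill slope. Compare the plateaus, Fmax.
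6. Calibrate by reading washed, labelled particles on both instruments, using quantum dot standards from the same batch. With about one antibody per dot, dots per particle at saturation approximate accessible sites.
7. Expose particles to serum, wash, and label in buffer. Recovery shows that the epitopes stayed. Otherwise, look for protein exchange or extra adsorption on a gel.
8. Label in buffer, wash, and read in serum. Retained signal excludes optical interference.

If both controls match buffer and depletion was thorough, the medium is hindering binding, probably through loosely associated proteins. That mechanism is inferred, and the expected drop rests on few targets, so report your own values for both media. They are semi-quantitative averages and do not establish receptor binding or uptake.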